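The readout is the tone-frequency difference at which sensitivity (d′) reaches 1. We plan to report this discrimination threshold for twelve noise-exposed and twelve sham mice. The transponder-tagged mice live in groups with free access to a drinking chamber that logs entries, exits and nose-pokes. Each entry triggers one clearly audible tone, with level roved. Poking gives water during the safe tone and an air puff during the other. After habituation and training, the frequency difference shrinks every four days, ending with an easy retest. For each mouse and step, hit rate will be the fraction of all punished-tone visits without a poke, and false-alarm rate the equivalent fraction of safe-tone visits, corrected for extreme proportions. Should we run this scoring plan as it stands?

The design handles the obvious sensory confounds. Clearly audible tones address detection failure after noise exposure, roving makes loudness an unreliable cue, and the easy retest checks for loss of the learned task. Transponders assign visits to individuals, and correcting extreme proportions keeps d′ finite.

The denominator is more troublesome. Scoring all visits treats every failure to poke as a judgement that the tone was dangerous. Yet freely housed mice may also enter to explore or follow cage mates, with no intention of drinking. These visits count as hits under one tone and false alarms under the other.

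That might seem to cancel, but d′ transforms the rates nonlinearly. A mouse with 69% hits and 31% false alarms when seeking water has a d′ of about 1. If half its visits would never have involved a poke, the rates become roughly 85% and 66%, and d′ falls to about 0.6 with hearing unchanged. Its threshold would be overestimated, and any effect of noise exposure on visiting habits could create or conceal a group difference. Passing the easy retest would not exclude this, since large frequency differences could still give d′ well above 1.

Dropping short visits would introduce another bias, because leaving quickly can be a correct response to the punished tone. The logs offer a better estimate of non-drinking visits in each mouse's no-poke rate on safe visits when discrimination is easy.

The scoring should therefore change, while the behavioural protocol can stand. Thresholds should come from a model that includes each mouse's baseline no-poke probability, b, equivalent to correcting both rates as (rate − b)/(1 − b). Because b may drift, it should be estimated at both the initial easy step and the retest, and a group difference claimed only if it holds under both estimates.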